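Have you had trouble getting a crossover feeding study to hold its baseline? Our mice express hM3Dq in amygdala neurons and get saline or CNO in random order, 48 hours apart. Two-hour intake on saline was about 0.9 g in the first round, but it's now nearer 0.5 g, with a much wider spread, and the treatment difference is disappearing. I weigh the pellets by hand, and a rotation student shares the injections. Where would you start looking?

I'd look first at injection stress, since a lower, more variable saline intake fits differences in handling. CNO carryover or learned aversion comes next. Plot the saline values for each mouse by injector, previous treatment and session number.

- If low values follow one injector, watch each other's restraint and technique, then have one person do all the injections.
- If they follow CNO, suspect a lasting effect of activation. The drug should clear within 48 hours, but amygdala stimulation can condition avoidance of the food or test setting. Extend the washout to four to seven days, though a learned aversion may outlast that.
- If all mice drift down together, check fasting duration, start time, body weights, pellet freshness and room disturbances.
- If the scatter has no pattern, check for spillage and damp pellets, and use a balance reading to 0.01 g.

Before restarting, give three to five days of handling and saline injections, continuing until group intake holds within about 15 to 20 percent. Start at dark onset after the same two to three hours without food, and avoid cage changes in the preceding two days.

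If the baseline stays low only in CNO-exposed mice, run a fresh cohort in parallel groups, including fluorophore controls given CNO. Your very first session still provides a comparison free of carryover.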